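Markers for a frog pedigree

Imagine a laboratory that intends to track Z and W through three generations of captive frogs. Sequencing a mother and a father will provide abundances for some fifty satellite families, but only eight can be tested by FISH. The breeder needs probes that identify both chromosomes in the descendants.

Female/male ratios ignore location and include autosomal copies. They can therefore hide useful probes and promote autosomal polymorphisms, although each failure is documented mainly by one family in one frog species.

Begin with the highest-ratio family and two or three abundant, unbiased ones, counting the most plentiful as candidates. Among further biased families, test abundant ones first. Keep rare ones with ratios of at least 2 or no male reads, which provide W-exclusive markers in a fish.

Map several frogs of each sex, including the sequenced parents, and build the panel from consistent Z/W differences in position or intensity.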